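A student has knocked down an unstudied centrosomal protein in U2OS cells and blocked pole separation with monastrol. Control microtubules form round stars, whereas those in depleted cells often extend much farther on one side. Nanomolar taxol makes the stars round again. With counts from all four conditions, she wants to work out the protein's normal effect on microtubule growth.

Begin with what generates the counts. An aster's shape reflects nucleation, elongation and polymer survival together. Removing a brake can disturb that balance, but so can removing an assembly factor. Scoring a cell as asymmetric records the disturbance and discards its sign.

Taxol would recover the sign if it corrected only the loss of a brake. However, rescue can also follow loss of an assembly factor. Both hypotheses thus allow her counts, which establish only a connection to spindle microtubule dynamics.

It follows that she needs measurements for which the hypotheses predict opposite outcomes. She should chill cells for an hour, rewarm them and follow spindle volume from time zero. She should also measure tubulin polymerisation and cold survival with and without purified protein. A promoter predicts slower recovery in depleted cells and more polymer in the tube, while a brake predicts the converse. She can name the role once cells and biochemistry agree.

The origin of asymmetry remains poorly understood, and reports conflict. Use those same measurements to check whether this argument holds in your cells.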